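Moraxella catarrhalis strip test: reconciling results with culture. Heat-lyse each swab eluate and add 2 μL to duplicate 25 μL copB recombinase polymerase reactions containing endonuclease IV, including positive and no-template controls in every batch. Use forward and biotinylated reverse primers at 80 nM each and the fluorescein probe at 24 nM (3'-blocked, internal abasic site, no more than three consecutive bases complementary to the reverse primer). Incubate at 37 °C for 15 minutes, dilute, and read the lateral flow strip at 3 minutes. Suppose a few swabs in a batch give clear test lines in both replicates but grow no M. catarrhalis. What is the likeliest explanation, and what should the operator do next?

A test line responds to molecules carrying both fluorescein and biotin, normally copB amplicons, whereas culture requires living organisms that can be picked out from other flora.

A probe paired with the biotinylated primer could give the same line without target. However, three complementary bases are too few to form the duplex that endonuclease IV needs, the probe is blocked, and concentrations are low. Such an artefact should also affect no-template controls and would not repeatedly select the same swabs. Amplicon carryover is possible because tubes are opened for reading, but it would usually give scattered positives or affect controls. Contamination of an eluate, or a cross-reacting relative, could survive duplication, though both are less likely than this commonly carried organism. Without target, these swabs should resemble the other negatives.

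Provided the controls behaved, the likeliest explanation is real M. catarrhalis DNA from organisms that were scarce, overgrown, or killed by antibiotics or transport. The operator should record the swabs as DNA-positive and culture-negative, review treatment and transport history, and confirm on an untouched aliquot by PCR for a different species-specific gene, with an extraction blank. Confirmation would establish the organism's DNA, without proving active infection. A positive no-template control would instead invalidate the batch.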